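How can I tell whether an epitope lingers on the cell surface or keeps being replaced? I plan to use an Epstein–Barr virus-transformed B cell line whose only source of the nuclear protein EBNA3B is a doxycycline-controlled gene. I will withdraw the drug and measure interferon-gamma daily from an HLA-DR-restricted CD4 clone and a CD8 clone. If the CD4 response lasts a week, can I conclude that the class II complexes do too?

Clear the existing epitopes with acid, then watch for their return. A decay curve alone cannot separate old complexes from replacements. In these B cell lines, 20 minutes at pH 3.1 on ice removes detectable epitopes from class II as well as class I, and the cells survive to present again. Neither clone is an acid-resistant control.

Treat parallel cultures at switch-off and 48 hours later, using 0.131 M citric acid and 0.066 M Na2HPO4. Neutralise with excess medium, wash and reculture beside untreated cells. Fix samples immediately and daily, using 1% paraformaldehyde and then 0.2 M glycine for 10 minutes each. Wash before adding T cells.

With EBNA3B in these lines, class II recovers substantially after either treatment, while class I recovers only slightly after the later one. That points to supply from existing protein, which can include protein from neighbouring cells.

Your particular epitope could behave differently, so first confirm survival, loss and return with expression left on. Then report any recovery after switch-off as resupply.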